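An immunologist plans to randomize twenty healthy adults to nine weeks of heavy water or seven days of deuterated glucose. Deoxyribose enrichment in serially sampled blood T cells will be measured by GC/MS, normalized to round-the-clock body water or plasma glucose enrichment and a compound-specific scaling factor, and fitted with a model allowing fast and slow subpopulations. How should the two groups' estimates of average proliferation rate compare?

The two groups should give similar average proliferation rates, within the sampling variation expected from about ten people each. For total blood T cells, that is roughly a few tenths of a percent to one percent per day.

Both labels enter deoxyribose through de novo nucleotide synthesis and are fixed in DNA when cells replicate. Their chemistry could matter if one altered cell division or was incorporated with an uncorrected efficiency. However, body water enrichment of roughly 1–2% is far below the level that impairs division, and tracer glucose is metabolised essentially like ordinary glucose. Differences in the number of labelled positions and in intracellular dilution are what the compound-specific scaling factors correct.

The design also handles the two likelier sources of disagreement. Plasma glucose enrichment swings with meals, and round-the-clock sampling captures its true average. Rapidly dividing cells approach saturation during long labelling, which would bias a single-population fit, but the model allows for fast and slow subpopulations. The labelling curves will look different, yet should yield about the same underlying rate.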